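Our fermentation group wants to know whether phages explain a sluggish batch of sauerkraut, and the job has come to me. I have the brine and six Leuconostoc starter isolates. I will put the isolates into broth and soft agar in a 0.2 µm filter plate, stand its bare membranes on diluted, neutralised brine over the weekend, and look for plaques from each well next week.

I must seal each well with adhesive PCR film before the plate meets the brine. With just a lid, wells can lose liquid even though their undersides stay wet. Broth would give fewer phages and agar possibly none, so I might wrongly dismiss phages as the cause. Closing the tops still lets phages diffuse in from below, and limited air does not stop enrichment. Since this is untested with my isolates, I will include a separate tray spiked with known phage. I will also compare starting and final volumes, and repeat any shrunken negatives.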